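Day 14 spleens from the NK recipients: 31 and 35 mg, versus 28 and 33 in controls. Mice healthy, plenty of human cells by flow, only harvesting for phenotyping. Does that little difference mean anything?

No, that difference doesn't mean anything. The averages are 33 and 30.5 mg, the ranges overlap, and there are only two mice per group. A few milligrams can come from body size, retained blood or how much fat you trimmed off. All four weights are ordinary for immunodeficient mice such as NSG.

It also fits with good engraftment. Transferred NK cells can be plentiful by flow without noticeably enlarging the spleen, so weight is a poor guide to how well they have taken. With healthy mice and plenty of human cells, I'd record the weights and carry on with the phenotyping. There is no reason to add animals or histology.

The more useful number is human NK cells per spleen. Count the whole suspension, or add counting beads to a known fraction, and combine that with your live, human CD45-positive, CD3-negative, CD56-positive gate. Percentages alone can mislead because these spleens contain so few mouse leukocytes.

For the harvest, keep the spleens cold, press them gently through a 70 micron strainer and keep red cell lysis brief. You don't need enzymes, which can strip some surface markers. Block both mouse and human Fc receptors, include a viability dye and mouse CD45, and use a control spleen to check background in the human gate. Stain fresh if CD16 or CD62L matters, since both are shed with handling. If you have any of the injected cells frozen, they make a useful comparison for what changed in the mouse, allowing for the effects of thawing.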